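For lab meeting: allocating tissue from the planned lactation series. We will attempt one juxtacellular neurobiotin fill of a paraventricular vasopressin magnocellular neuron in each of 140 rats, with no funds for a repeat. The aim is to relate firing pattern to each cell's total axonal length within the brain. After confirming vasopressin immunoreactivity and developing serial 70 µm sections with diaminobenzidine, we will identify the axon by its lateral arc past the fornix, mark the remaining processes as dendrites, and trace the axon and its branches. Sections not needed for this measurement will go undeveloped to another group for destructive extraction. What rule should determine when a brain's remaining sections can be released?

Total axonal length requires every section containing axon from the filled cell. The obvious rule is to follow the lateral arc past the fornix towards the median eminence, include its branches, and release everything else. This works only if all axon belongs to that one tree.

The arc identifies the main axon, but does not establish that every other process is a dendrite. Magnocellular axons can arise from dendrites, so a process that looks dendritic near the soma could give off a separate axonal branch farther out. Tracing only the main axon would miss it. How often this occurs in these cells is uncertain, but the planned labelling excludes it by definition, and neurobiotin in an undeveloped section is invisible.

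Nor would the error necessarily cancel across animals. Lactation remodels magnocellular neurons, and cells with different firing patterns may differ in branching. Missing axon could therefore create or conceal the relationship being tested. A sample of 140 does not correct that bias, and extraction makes it permanent.

Keeping every brain whole is unnecessary, however. There is only one filled cell, and its processes are continuous, so they can be followed outwards by developing adjacent sections. This mainly costs the other group time. A fine fibre can stain faintly over a short stretch, so one blank section is weak evidence of an ending.

Releasing tissue once the main axon is traced thus carries a real risk of irreversibly underestimating length. A brain's remaining sections should be released only after every filled process, including each presumed dendrite and its branches, has been followed to a clear ending or its exit from the brain, with several developed, label-free sections beyond it. Where a process fades or is lost between sections, the remaining series should be retained and developed.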